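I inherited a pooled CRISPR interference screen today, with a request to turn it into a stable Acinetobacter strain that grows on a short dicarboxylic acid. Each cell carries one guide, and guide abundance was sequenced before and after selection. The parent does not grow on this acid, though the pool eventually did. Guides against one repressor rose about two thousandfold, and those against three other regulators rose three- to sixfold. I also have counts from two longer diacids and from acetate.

Enrichment against a population that cannot grow can be enormous even when the winner grows badly. That holds for guides just as it does for transposons. With one guide per cell, I also have no measurement of what silencing two genes would do. My winner might open substrate activation while oxidation stays repressed.

So those three small hits matter. I will keep any with log2 enrichment above 1 and convincing statistics, comparable to a t-score above 4. Does one rise strongly on the longer diacids and stay flat on acetate? Do guides against its neighboring catabolic operon drop in the same cultures? If that operon complements the winner's likely targets, I have my partner.

I will order constructs for three in-frame deletion strains together: winner, partner, and double. Waiting for the singles could mislead me, because a necessary partner may give no growth alone.

Then I will compare lag, rate, and final density with the parent on all three diacids, in replicate. There is little precedent for such pairs, and deletions cannot provide missing enzymes. If one deletion does equally well, I will hand over that strain.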